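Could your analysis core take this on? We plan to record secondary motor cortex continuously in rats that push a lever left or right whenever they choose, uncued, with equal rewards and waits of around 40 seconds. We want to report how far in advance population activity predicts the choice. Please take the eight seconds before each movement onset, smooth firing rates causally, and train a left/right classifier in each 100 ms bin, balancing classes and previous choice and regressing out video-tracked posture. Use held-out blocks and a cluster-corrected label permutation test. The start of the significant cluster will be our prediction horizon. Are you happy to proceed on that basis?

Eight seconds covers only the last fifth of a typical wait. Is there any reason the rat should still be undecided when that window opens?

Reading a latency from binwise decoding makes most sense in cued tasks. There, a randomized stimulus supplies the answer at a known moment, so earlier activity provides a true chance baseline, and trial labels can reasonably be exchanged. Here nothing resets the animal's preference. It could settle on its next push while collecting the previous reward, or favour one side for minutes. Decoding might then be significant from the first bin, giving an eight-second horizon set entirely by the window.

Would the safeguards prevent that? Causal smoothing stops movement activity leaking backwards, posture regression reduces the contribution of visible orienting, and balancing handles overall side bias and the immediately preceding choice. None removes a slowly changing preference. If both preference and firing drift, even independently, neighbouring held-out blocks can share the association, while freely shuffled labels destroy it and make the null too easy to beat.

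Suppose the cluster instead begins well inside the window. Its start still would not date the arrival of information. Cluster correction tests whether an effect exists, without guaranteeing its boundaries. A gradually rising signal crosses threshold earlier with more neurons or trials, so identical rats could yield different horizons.

There is a further difference from a cued task. Here time zero is set by the rat, possibly through the very activity being decoded. Could counting backward from it create a ramp with no early decision?

Imagine activity drifting between left-favouring and right-favouring states, with a push released only occasionally by something independent. Just before a left push it must be in the left state, and a little earlier it was probably nearby. Aligned accuracy would therefore climb at a pace set by the drift. Yet many visits to that state would end in no push, and alignment leaves those out. The permutation test would pass, because the selected trials do differ. Your horizon thus risks measuring only how slowly the activity changes.

We would take this on, but as a forward test. We would sample past-only windows at regular times throughout the waits and predict left, right or no push within each of several horizons, keeping natural frequencies in the held-out blocks. Scoring choice separately from timing, we would report only horizons at which activity lowers log loss for choice relative to a model without it.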